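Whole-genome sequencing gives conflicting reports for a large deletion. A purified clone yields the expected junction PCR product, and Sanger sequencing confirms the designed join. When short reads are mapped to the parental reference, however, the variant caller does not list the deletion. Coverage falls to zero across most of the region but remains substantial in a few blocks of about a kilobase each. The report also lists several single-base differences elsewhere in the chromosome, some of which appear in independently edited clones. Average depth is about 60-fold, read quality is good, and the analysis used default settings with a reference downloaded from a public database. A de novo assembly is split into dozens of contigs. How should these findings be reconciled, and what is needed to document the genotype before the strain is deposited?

The deletion is very probably correct. Small-variant callers miss large deletions, and repeats such as insertion sequences would explain both the covered blocks and the fragmented assembly.

1. Filter to mapping quality 20 or above. The blocks should vanish. If they persist, investigate retained or relocated DNA by PCR.
2. Map to the designed genome, expecting even coverage and junction-spanning reads, or run breseq against the parent.
3. Sequence your laboratory parent. Shared substitutions probably predate editing or are reference errors, while clone-specific ones need recording.
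4. Use long reads if any block remains unexplained or you need to exclude rearrangements.

Deposit with the reference accession and version, deletion coordinates, junction sequence, secondary variants, evidence of plasmid loss and raw reads.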